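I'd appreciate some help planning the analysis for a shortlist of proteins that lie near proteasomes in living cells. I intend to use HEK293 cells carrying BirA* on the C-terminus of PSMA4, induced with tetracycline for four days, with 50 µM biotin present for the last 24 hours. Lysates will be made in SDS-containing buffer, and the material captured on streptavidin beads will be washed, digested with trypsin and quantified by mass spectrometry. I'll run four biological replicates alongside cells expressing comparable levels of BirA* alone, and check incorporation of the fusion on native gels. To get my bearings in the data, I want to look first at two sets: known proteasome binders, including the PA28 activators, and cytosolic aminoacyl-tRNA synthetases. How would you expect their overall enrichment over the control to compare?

BirA* releases reactive biotinyl-AMP, so your fusion should repeatedly label proteins that dwell near the core particle. PSMA4 sits in the outer alpha ring, where PA28 and other regulators dock, and 24 hours allows even transient partners to accumulate label. SDS lysis then breaks up complexes, so capture mainly reflects each protein's own biotinylation.

Could the intermediate travel far enough to label bystanders equally well? Dilution and hydrolysis concentrate labelling within roughly 10 nm of the ligase, which is about the scale of the proteasome itself. Abundant synthetases will pick up some biotin through stray labelling and chance encounters, but that also happens with comparably expressed free BirA*, so it largely cancels in the ratio.

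With the fusion incorporated, expect the known binders, including PA28, to be clearly enriched as a group, although individual values will vary with occupancy and accessible lysines. The synthetases should be readily detected but cluster near a log2 fold change of zero, or somewhat below it.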